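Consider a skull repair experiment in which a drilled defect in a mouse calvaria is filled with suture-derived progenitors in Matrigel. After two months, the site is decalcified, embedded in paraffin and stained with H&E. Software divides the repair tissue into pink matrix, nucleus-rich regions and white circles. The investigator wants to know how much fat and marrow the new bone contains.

Start with how a white circle arises. Solvents remove an adipocyte's lipid and leave a hole, but a pocket of persisting gel can also look empty. With vessels and tears excluded:

White area = adipocyte area + non-adipocytic space area.

One measurement cannot determine two unknowns. True fat could account for all of the white area or none of it.

We therefore need properties that gel lacks. Adipocytes coat their droplets with perilipin, which survives paraffin processing, and contain neutral lipid, which Oil Red O reveals in frozen sections. It follows that we must freeze some tissue at harvest and run both stains, including identically handled fat to expose staining failure. Where lipid staining agrees:

Fat fraction = area of perilipin-rimmed vacuoles / repair area examined.

Spaces negative for both are probably gel, although neither stain identifies gel directly.

Nucleus-rich regions likewise have two possible sources, blood formation and inflammation. Blood formation predicts mixed precursors, megakaryocytes and sinusoids, with progenitors that outlast the wound response. Check those predictions against native marrow before scoring a region as marrow-like.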